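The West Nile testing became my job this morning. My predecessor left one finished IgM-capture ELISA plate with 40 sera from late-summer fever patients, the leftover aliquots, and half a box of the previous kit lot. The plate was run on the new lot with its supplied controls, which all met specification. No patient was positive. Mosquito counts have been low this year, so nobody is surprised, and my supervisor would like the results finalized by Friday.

My first instinct is to rerun a few samples and see whether they agree. But a dead reagent would give the same negatives twice. Passing controls may not help either: if they're biotinylated IgM, they pick up streptavidin-enzyme without needing antigen or detection antibody. A quiet season and a broken kit would look identical.

So I'll mark the 40 as unverified and get confirmed West Nile IgM sera from the reference lab. I'll put eight known samples, from negative through weak to strong, on both lots. I can also run the kit controls with and without antigen and detection antibody. Color that survives the omission means they bypass those steps.

If only the old lot finds the positives, I'll exchange reagents one at a time to locate the fault, purely for troubleshooting, and tell the manufacturer.

What matters most is the patient rerun. It goes on a working lot, with a weak confirmed positive and a negative serum alongside. Unless that weak serum comes up positive, I finalize nothing.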